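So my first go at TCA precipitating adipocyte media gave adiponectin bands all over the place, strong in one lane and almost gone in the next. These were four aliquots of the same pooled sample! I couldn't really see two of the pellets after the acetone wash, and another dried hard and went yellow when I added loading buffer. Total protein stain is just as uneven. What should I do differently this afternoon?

You're almost certainly losing pellets during the wash, and the hard one was also overdried, with leftover TCA turning the dye yellow. Add a carrier and handle the pellets more gently.

- To 1 mL of cleared, serum-free medium, add sodium deoxycholate to 0.02% and leave for 15 minutes. Add TCA to 10% and keep on ice for 30 to 60 minutes.
- Spin at about 16,000 g for 15 minutes at 4°C, hinges outward so you know where the pellet is. Pipette off from the opposite side.
- Wash twice with 500 µL of acetone at −20°C, spinning for 5 to 10 minutes each time. The pellet may shrink, so leave a little liquid rather than chasing it.
- Air-dry for only about 5 minutes.
- Dissolve in 30 µL of reducing sample buffer, rinsing the tube wall, then vortex and heat at 95°C for 5 minutes. If it turns yellow, add 1 M Tris base, 1 µL at a time, until blue.

Repeat your four aliquots and check that the total protein stain is even before using real samples.

Also run 20 µL of unprecipitated medium. Adipocytes secrete plenty of adiponectin, so you may not need TCA at all. If that's too faint and pellets stay troublesome, use a 10 kDa spin concentrator and equalise the final volumes.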